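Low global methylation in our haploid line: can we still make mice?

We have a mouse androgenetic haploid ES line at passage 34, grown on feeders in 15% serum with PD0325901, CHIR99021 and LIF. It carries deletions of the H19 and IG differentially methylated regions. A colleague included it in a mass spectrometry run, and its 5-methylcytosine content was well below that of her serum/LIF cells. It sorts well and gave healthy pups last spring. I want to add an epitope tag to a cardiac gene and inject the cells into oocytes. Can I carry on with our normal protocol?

Readings like yours arise because MEK inhibition weakens the methylation machinery, so cells in 2i carry less 5-methylcytosine than cells in serum/LIF alone. The result is expected, and you can carry on.

Culture history becomes a problem when a line must retain paternal methylation at the H19 and IG differentially methylated regions (DMRs). Those marks fade in 2i, and they also fade gradually if the MEK inhibitor is replaced with a Src inhibitor (a2i) but serum stays. Such lines should be derived in a2i/LIF with serum, then moved to serum-free N2B27 with a2i/LIF after one or two passages.

Your line has both regions deleted. The deletions stand in for the silencing that paternal methylation provides, and no medium can erode them. Deriving a new line would cost months to protect marks that you do not need.

1. Keep your present medium and feeders, and freeze a backup stock.
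2. Stain with Hoechst 33342 and sort the 1C peak to enrich for haploid cells.
3. Introduce the editing reagents, pick single clones and sequence across the tag and both junctions.
4. Confirm both DMR deletions by PCR in the chosen clones, and check chromosome counts and mycoplasma status.
5. Sort again shortly before injection, and take two or three independent clones forward.
6. Inject haploid donors into mature oocytes, activate them, culture to the two-cell stage and transfer to pseudopregnant females under your approved protocol.
7. Deliver by caesarean at term, weigh and genotype the pups, and record births per transferred embryo.

Expect only a minority of embryos to reach term, even with good donors. If one clone does badly, compare it with the untagged parent and look at its karyotype and your injection conditions. When breeding the founders, genotype for the deletions as well, so that you can separate them from the tag.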